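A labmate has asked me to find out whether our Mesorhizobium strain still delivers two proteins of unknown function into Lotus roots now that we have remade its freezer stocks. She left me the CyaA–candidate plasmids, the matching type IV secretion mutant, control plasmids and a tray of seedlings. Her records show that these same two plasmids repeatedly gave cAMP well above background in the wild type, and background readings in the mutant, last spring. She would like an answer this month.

Do I need any new cloning? Reporter position is a worry when a protein has never been shown to travel in the chosen arrangement. Some type IV substrates require CyaA at the C-terminus for efficient transfer, despite the usual location of the signal, and neither strong expression nor a relative's behaviour predicts which. For an untested candidate I would therefore make both fusions.

Here, however, each protein has its own controlled positive with the exact plasmid I am holding. CyaA at the N-terminus evidently permits delivery of both. One orientation is enough, and I will run the ordinary assay.

1. I will verify the plasmids and introduce them into the new wild-type stock and the secretion mutant.
2. I will prepare the reporter-only control and our reference substrate, using its established construct.
3. I will blot for full-length fusions in both strains, so that unequal expression cannot pass for a secretion effect.
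4. I will inoculate seedlings at the dose in her records, leave some uninoculated, and harvest at her sampling time, using independent cultures as replicates.
5. I will measure cAMP and normalise it as she did. Background will come from this run's uninoculated and reporter-only samples, because last spring's cutoff may not carry over.
6. I will check that the reference substrate shows secretion dependence, then assess each protein. A reproducible signal above background with a clear fall in the mutant means it is still delivered.

If everything is flat, including the reference, I will examine the new stock, the seedlings and the kit. If only one protein fails despite good expression, I will report that its delivery was not detected with this construct at this time, and look for what has changed since spring. The reporter has not moved, so reversing it would not address that question. I can start the cultures today.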